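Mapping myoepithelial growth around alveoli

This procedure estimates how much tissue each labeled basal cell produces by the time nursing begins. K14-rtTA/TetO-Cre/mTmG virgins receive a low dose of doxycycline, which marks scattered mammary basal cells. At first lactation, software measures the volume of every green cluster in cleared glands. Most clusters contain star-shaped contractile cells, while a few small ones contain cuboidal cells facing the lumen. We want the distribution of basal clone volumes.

1. Keep luminal clusters out of the basal totals. They probably reflect leak, because this driver can label luminal cells during pregnancy without doxycycline, despite strictly basal labeling beforehand.
2. Image never-induced mice carrying every transgene at the same parity and lactation day. Evidence for the leak is sparse, so background must be measured locally.
3. Count luminal clusters per epithelial volume in each mouse, and subtract the never-induced mean from the induced mean. Consider basal origin only if an excess remains, remembering that the pulse itself may have marked rare luminal cells.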